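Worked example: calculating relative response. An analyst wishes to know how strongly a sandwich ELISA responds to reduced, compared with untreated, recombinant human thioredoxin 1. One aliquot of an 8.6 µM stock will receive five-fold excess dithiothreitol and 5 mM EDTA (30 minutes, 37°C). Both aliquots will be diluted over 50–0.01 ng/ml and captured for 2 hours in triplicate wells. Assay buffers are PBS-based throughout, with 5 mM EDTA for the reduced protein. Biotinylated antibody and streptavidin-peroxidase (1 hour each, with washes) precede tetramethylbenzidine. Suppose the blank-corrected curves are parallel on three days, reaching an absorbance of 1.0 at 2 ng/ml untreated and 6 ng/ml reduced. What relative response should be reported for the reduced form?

The colour reflects how much peroxidase remains in each well, which depends on thioredoxin being bound by both antibodies. If reduction made no difference to recognition, I would expect the curves to coincide, so I need to ask whether anything else in the reduced sample could shift its curve threefold.

My first thought is that dithiothreitol could damage the capture antibody. It starts at 43 µM, but the stock is about 100 µg/ml for a 12 kDa protein, so reaching even the top standard takes a roughly 2,000-fold dilution. That leaves about 20 nM, and under 3 nM at the comparison point, far below the concentrations used to reduce antibodies. It is also washed away before the peroxidase arrives.

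EDTA is the other difference between the arms. Peroxidase contains structural calcium, and lost activity could resemble a parallel shift. However, that calcium is tightly bound at neutral pH, and most antibody binding needs no metal. EDTA would have to remove roughly two-thirds of the signal, which I find unlikely under these mild conditions.

Could the protein reoxidise once diluted? Some might, although EDTA suppresses the metal-catalysed oxidation mainly responsible. Reoxidation would tend to bring the curves together, so it would not explain their separation. The observed shift shows that an effect of the treatment survives the assay, and parallelism lets me express it as one factor.

I would therefore divide the concentrations giving equal absorbance, 2 ng/ml by 6 ng/ml, and report a relative response of 0.33, or about 33% of untreated thioredoxin 1, under these assay conditions. Reduced protein read against an untreated standard would be underestimated about threefold.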